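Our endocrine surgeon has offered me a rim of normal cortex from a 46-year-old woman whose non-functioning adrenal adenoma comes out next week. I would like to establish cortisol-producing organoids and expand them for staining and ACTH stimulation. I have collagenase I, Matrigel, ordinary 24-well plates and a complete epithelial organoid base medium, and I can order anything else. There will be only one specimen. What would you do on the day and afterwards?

Order Pluronic F-127 and leave the Matrigel frozen. These cells need to find each other and assemble while floating. Domes encourage adherent growth and would probably cost you most of the specimen at passaging.

That morning, coat your plates with 1.6% Pluronic in PBS for two room-temperature hours, then rinse twice. Mince the cortex, give it 30 minutes at 37°C in 1,000 U/mL collagenase I, neutralise with 10% serum and strain (70 µm).

Seed approximately 30,000 cells per well, matrix-free, in your base with 5 µM Y-27632 and these factors in ng/mL: WNT3A 200, R-spondin1 500, EGF 50, FGF2 50, FGF7 25 and FGF10 100.

Afterwards, exchange medium every third day while preserving the aggregates. Let fold expansion, meaning harvested cells divided by plated cells, guide each split. Collect by passage three, when useful growth ends, then stain for NR5A1 and CYP11B1 and test ACTH.

Only one laboratory's work underlies this, so inspect early. Floating organoids should appear within seven days, and spreading cells point to poor coating.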